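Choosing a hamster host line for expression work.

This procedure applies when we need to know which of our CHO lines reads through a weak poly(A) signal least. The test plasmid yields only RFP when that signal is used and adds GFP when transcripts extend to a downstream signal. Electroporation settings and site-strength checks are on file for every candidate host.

1. Compare hosts only after piggyBac integration. Freshly electroporated reporters can pass strength checks yet conceal host differences that genomic copies reveal.
2. Integrate a control without the weak signal too, since hosts may translate differently.
3. Grow three pools per construct and host under selection for about a fortnight to lose unintegrated DNA.
4. Score RFP-positive cells as reporter median log2(RFP/GFP) minus control median. Larger values indicate less readthrough.
5. Verify the ranking with RT-qPCR of several native isoform pairs, as the evidence is sparse and may not transfer to CHO.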